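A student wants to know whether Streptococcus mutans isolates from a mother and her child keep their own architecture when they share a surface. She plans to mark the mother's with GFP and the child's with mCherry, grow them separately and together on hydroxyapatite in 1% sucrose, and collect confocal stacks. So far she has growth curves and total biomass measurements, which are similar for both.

Every stack shows an isolate together with its response to a construct. That response can vary, with an mCherry construct clumping one isolate but not its neighbor, although how commonly is unknown. One color per isolate therefore cannot separate inheritance from labeling. Biomass cannot either, since lawns and clumps can contain equal material.

It follows that she must vary the label within each isolate. She should build both colors of both, image each alone beside its unlabeled parent with the same counterstain, and pair only versions that retain parental architecture within replicate variation.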